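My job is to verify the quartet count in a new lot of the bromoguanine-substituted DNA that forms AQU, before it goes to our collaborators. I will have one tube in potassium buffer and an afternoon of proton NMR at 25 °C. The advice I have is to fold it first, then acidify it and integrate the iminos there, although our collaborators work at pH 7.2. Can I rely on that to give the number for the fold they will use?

Yes, I can. In AQU, lowering the pH brings back the imino signal of the cytosine-capped outer quartet and leaves the conformer proportions of a folded sample unchanged. That signal is absent at pH 7.2, broad around 6 and visible at 4. At our collaborators' pH, a perfectly good lot would therefore seem to have three quartets. Exchange between protonated and neutral cytosine pairs is probably responsible, but the remedy works whatever the motion is.

I want mostly one conformer, so I'll use 20 mM potassium phosphate with 30 mM KCl at pH 5.8, heat to 90 °C and chill to 0 °C within minutes. Then I'll record near pH 7 and at intervals down to 4, following the H8 peaks to see that the fold holds. I mustn't anneal again, since that would alter the mixture.

The four returning iminos overlap, so I need areas. I'll divide AQU's full Hoogsteen imino integral, excluding other species, by four times its single-proton integral. The number for the lot sheet will come from the acidic spectrum with the fullest signal.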